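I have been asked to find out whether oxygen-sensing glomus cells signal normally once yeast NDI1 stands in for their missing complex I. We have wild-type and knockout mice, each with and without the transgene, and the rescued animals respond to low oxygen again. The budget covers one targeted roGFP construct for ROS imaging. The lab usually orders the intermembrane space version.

Before ordering, I should ask where the new enzyme would leak electrons. NDI1 faces the matrix. In hypoxia, reduced ubiquinone builds up, which probably stalls NDI1 and makes it leak on that side. Matrix ROS, which normally falls, then rises. If peroxide diffuses outward, our usual probe will show the familiar increase, and I could mistake a different source for normal signaling. So I will order matrix-targeted roGFP.

Any GFP reporter on the transgene has to go first. I will follow each cell through baseline, hypoxia and recovery, calculate background-subtracted R = F400/F484, and take ΔR = R(hypoxia) − R(baseline) before reoxygenation. A final 0.1 mM hydrogen peroxide pulse will check the probe.

The sign matters most. I expect negative values without NDI1 and positive values with it. That includes wild type carrying NDI1, so my reference must be free of the transgene. The evidence for this pattern is limited, so I will run pilots. Even a clear reversal would not prove that ROS drives the rescue, since NADH signaling also returns.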